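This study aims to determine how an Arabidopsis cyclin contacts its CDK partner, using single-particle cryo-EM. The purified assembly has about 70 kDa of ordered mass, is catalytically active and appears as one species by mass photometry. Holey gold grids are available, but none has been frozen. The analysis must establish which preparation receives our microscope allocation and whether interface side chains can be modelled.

We will freeze 0.4 mg/mL complex with and without 200 µM of a short, lysine-rich cryo-EM additive peptide, aiming to correct orientation before collection. In plain buffer, such complexes can adopt one dominant view, smearing the map in a way that tilting only partly repairs. At least 500 movies per condition will undergo live 2D classification and 3D refinement. Because the additive's benefit for plant complexes is unestablished, we will compare angular distributions and directional resolution between conditions. Only grids showing broad coverage and unstreaked density will receive the allocation.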